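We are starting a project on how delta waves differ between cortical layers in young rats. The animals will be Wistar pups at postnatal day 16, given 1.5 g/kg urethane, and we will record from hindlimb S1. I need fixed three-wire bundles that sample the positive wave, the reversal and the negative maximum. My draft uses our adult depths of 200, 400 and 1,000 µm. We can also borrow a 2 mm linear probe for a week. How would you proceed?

Your draft would probably give two positive channels and one nearly flat one. The 400 µm reversal and layer V maximum belong to adults. In your pups, a layer VI generator dominates and its return currents make the upper layers positive, so the sign changes gradually at about 750–900 µm, within layers IV–V. Don't scale for size either: the layers are close to adult thickness, and it is their synaptic currents that lag.

1. Provisionally move the wires to 200, 850 and 1,500–1,600 µm. The outer two depths are estimates from anatomy.
2. Spend the week recording several day-16 pups with the probe across the whole cortex, against a neck wire. Evidence at this age is sparse, and individuals vary.
3. For each depth from the pia, average the squared 0.5–3 Hz voltage. Look for a broad dip with opposite polarities on its two sides.
4. Set the middle wire at the median dip depth, noting the range, and put the deepest wire in layer VI.
5. Verify the layers from marked tracks, corrected for shrinkage.

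Expect low amplitudes, and occasionally a pup with hardly any reversal.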